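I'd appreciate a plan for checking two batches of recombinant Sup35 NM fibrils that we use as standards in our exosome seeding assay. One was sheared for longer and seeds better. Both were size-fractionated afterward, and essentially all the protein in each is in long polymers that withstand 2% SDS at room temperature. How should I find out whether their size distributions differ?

Most people would reach for SDD-AGE, and here you should too. It falls short when samples, such as whole exosomes, hold small or detergent-labile oligomers, which need gentle cross-linking before SDS is added. Your batches consist of long, resistant polymers, so that step would gain you nothing.

Load equal NM amounts, unboiled, side by side on one semi-denaturing agarose gel. Transfer, probe for NM, and overlay the lane profiles. A reproducible shift toward faster migration means that batch contains shorter polymers.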